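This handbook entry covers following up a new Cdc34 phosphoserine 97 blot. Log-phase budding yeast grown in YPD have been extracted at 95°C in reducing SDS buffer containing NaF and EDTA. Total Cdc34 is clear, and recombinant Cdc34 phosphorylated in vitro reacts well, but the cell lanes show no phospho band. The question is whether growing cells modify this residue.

The only phospho-positive sample never went through extraction. Hot SDS lysis can wipe out this signal despite inhibitors, sparing total Cdc34. Evidence is limited and the mechanism unknown, so check directly.

1. Snap-freeze two pellets from one culture, so that their biology matches.
2. Extract one hot, and bead-beat the other in cold Triton buffer with inhibitors, to expose preparation effects.
3. Load the bead extract unheated, since heat might contribute.
4. Probe 50 µg of each for phosphorylated and total Cdc34. A bead-only band means the negative depended on preparation.
5. Postpone enrichment until then, because hot extracts may simply fail again.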